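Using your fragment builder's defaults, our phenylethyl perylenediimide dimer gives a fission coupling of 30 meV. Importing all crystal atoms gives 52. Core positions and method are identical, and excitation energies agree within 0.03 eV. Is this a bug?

Probably not, though I can't inspect the builder or your files from here. My best bet is that the defaults trim phenylethyl to hydrogen or methyl. That preserves excitation energies, but this packing slips about 3 Å along the long axis and very little sideways, putting hydrogens of the CH₂CH₂ linker over the neighbour's π core. Both caps remove those contacts, which is the likely reason the coupling changes.

Compare the two coordinate files first, looking at atom counts, caps, hydrogen positions and side-chain contacts under about 4 Å, especially from the linker. Then compare the outputs. Shifted charge transfer energies suggest electrostatics, while changed transfer integrals suggest orbital mixing. Check also that both active spaces contain the same core orbitals, since a phenyl orbital can rotate in.

The ratio is also close to √3, a factor that appears in the spin normalisation of the triplet pair. That is probably coincidence, but if the two routes use different analysis code, check it. The cleanest test is to feed the builder's exact geometry through the import route. Getting 30 meV implicates the missing atoms, whereas 52 points to a convention, setting or bug worth reporting with both inputs.

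If the atoms are responsible and the active spaces match, use 52 meV. Should the full molecule cost too much, keep an ethyl cap in the linker's crystal orientation. It should come close to the full result, but restore the phenyls facing the partner if it doesn't. Throughout your series, keep chains through any atoms that contact a neighbouring core, and check each such packing once against the full substituent. Trimming can raise or lower the coupling, so a single correction factor won't work.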